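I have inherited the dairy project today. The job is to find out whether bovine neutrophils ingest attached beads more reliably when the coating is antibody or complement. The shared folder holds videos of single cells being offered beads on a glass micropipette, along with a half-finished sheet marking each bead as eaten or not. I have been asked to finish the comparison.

Finishing that sheet won't settle it, because hand-delivered beads can flatter a weak opsonin. I need cells and beads shaken together, with matched coatings below the uptake plateau. I'll use Atto647-oligonucleotide beads, chill and split each sample, and darken outside beads in one half with a complementary quencher strand. For each cow, the fraction inside is (Q/U − r)/(1 − r). Q and U are background-subtracted means of all neutrophils with and without quencher, and r is that ratio for free beads. Cattle cells may behave differently, so I'll verify bead location by confocal microscopy.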